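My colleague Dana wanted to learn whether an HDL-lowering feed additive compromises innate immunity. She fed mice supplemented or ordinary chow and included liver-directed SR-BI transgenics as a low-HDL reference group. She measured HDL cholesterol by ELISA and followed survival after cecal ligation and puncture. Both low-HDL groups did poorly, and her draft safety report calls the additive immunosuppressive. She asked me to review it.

The reference group may be dying partly from a hormone deficit. Hepatic SR-BI overexpression can remove almost all adrenal lipid before any illness and restrict septic corticosterone, even with barely any transgene expression in the gland. Support for this is limited to male mice in early, antibiotic-treated sepsis. The additive may or may not act similarly, so Dana should test each group separately.

1. Examine the stores in about five mice per group, at rest and 24 hours after surgery. Report Oil Red O droplet area as a percentage of adrenal cortex. Counterstain the cryosections and process normal wild-type glands alongside, since depletion resembles failed staining. HDL values are no substitute, and her ELISA needs checking against an enzymatic assay on identical samples, with controls of the same sex.

2. Compare corticosterone across groups during sepsis, with roughly eight animals each. An increase from rest does not prove adequacy, and partial lipid loss does not prove failure.

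3. Above all, repeat the survival work with steroid and vehicle arms for every genotype and diet. Allow about 17 per arm for a large benefit, and more to test whether benefits differ. Give 6α-methylprednisolone at 1.6 mg/kg with fludrocortisone acetate at 40 µg/kg subcutaneously as soon as surgery ends. The vehicle is saline with 3% dimethyl sulfoxide, at 20 mL/kg. Continue daily at half doses for another four days. Include a glucocorticoid-only arm to learn whether fludrocortisone is needed.

4. Measure benefit against the vehicle arm of the same genotype and diet. Steroids can increase deaths among normal mice, so equal survival under treatment does not demonstrate rescue.

A benefit would implicate the adrenals if the histology and hormone results concur, a necessary condition because steroids are also anti-inflammatory. A lack of benefit would favor other explanations. Until then, the report should not call the additive immunosuppressive.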